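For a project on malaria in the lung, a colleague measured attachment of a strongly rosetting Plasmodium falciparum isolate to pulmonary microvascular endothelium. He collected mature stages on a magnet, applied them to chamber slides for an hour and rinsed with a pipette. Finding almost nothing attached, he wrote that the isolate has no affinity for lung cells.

Empty monolayers can arise because purified rosetting parasites clump together instead of attaching, while intact rosettes probably obstruct contact. He should add unpurified rings in heparin-free medium and coculture overnight, letting them reach the endothelium before rosettes develop. The resulting hold is weak, so gravity should replace pipetting: he should rest the slide, inverted on supports, in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Results elsewhere are inconsistent and may not extend to lung cells, so he should compare both starting stages alongside known binders and nonbinders.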